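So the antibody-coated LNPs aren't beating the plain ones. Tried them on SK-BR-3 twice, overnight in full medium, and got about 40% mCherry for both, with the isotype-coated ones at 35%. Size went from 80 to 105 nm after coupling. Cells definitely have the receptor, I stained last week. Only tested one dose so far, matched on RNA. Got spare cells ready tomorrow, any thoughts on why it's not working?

My best bet is that the overnight incubation is hiding any targeting advantage. In serum, plain LNPs pick up ApoE and enter through LDL receptors, so they have time to catch up. Your dose could also be on the plateau, even at 40% positive.

Tomorrow, give all three particles a one-hour pulse in full medium at about 0.03, 0.1, 0.3 and 1 µg/mL RNA, wash twice, and read at 24 hours. Keep an overnight set for comparison, and measure mCherry intensity as well as percentage. Add targeted wells blocked with about 50 µg/mL free antibody, starting 30 minutes beforehand. An advantage that disappears with blocking shows targeting works.

The next possibility is too little functional antibody, since the size increase could just be mild aggregation. Incubate cells with particles for an hour on ice, wash, and stain with a fluorescent secondary. If binding is no better than isotype, check the coupling and try gentler or site-specific attachment. Remove free antibody by size exclusion first, because it competes with the particles and also lights up in that stain.

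If they bind well but expression stays flat, suspect poor internalisation or escape. HER2, if that's your target, internalises slowly and recycles readily. Check RNA encapsulation after coupling, then try a lower antibody density or a better-internalising clone.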